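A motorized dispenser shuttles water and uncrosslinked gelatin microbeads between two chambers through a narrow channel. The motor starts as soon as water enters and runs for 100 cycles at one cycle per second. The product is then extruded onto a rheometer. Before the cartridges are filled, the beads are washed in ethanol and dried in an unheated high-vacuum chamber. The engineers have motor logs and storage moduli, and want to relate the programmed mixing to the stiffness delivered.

Each modulus arises from two events in order: water hydrates the bead surfaces, and shear then sticks those surfaces together. The motor log records only the shear, so it cannot predict stiffness alone. A rough timing model shows what is missing.

1. Running N cycles at frequency f takes N/f seconds, here 100 seconds.
2. Suppose the surfaces need a time h in water before they can bond. After a rest of length r, the remaining delay is max(0, h − r).
3. Subtract the cycles delivered during that delay: useful cycles ≈ max(0, N − f × max(0, h − r)).
4. This dispenser has r = 0, so each second of delay costs a cycle. Stiffness climbs steeply with cycle count, making that loss important.
5. Drying affects h. High vacuum slows wetting even at room temperature, so identical motor programs can deliver different gels.

The remedy is therefore to shorten h or lengthen r.

For an immediate start, shorten h. Dry a thin, ventilated layer of washed beads for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once the mass is steady, seal the cartridges without evacuating them. Check that the powder absorbs a 20 µL droplet in roughly one second. That time indicates wettability, but it is not h itself.

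For cartridges of vacuum-dried powder, lengthen r by programming a 60-minute pause after water enters.

To test the reasoning, run three cartridges with the pause and three without, matching cycles, bead size and trapped air. Measure immediately between parallel plates at 25 °C, 1 Hz and 0.5% strain. If the pause restores stiffness, hydration was limiting. This check matters because the model is simplified, the molecular cause is unknown, and the evidence covers only one gelatin mixed in syringes.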